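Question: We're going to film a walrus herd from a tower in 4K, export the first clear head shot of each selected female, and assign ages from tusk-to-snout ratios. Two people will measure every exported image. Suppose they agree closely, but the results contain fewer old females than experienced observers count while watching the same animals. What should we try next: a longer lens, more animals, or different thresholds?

Best answer: Both measurers would be working from the same frozen view, so their agreement can't reveal anything that the view itself has lost. An object inclined toward the viewer appears shorter at any magnification, and slight inclination is difficult to spot once movement is removed.

Your first clear shots will often catch tusks at such an angle, lowering the ratios and moving old females down the classes. Field observers can be wrong too, but this is the direction of disagreement that geometry predicts. None of your three options would restore each tusk's missing length.

Go back to the footage first, because an acceptable-looking still tends to underestimate age. Search about 40 seconds either way for each female, including those whose shots seem flawless, and remeasure where the tusk is most nearly square to the line of sight. As a rough guide, expect a better view for half of them. If tilt explains the gap, reassignments should be mostly upward. Where there is no footage to search, fall back on 0–2, 3–5 and 6+ years and flag the probable bias toward youth.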